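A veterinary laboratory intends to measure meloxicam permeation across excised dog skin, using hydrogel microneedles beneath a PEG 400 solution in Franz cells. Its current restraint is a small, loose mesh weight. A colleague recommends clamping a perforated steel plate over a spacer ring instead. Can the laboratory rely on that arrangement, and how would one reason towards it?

Start with what the receiver measures: almost all delivery requires embedded needles. On pig skin under PEG 400, a light, loose basket leaves some arrays displaced and unswollen, presumably through escape before swelling, so zeros mingle with good values. The restraint must therefore stay fixed, admit liquid and allow swelling. Hence a rigid open grid, clamped over a 0.5 mm spacer. This retains most arrays on pig skin; dog skin could behave differently. Run several identically inserted arrays under each restraint and inspect them on dismantling. Choose the plate if the mesh loses arrays and the plate retains more.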